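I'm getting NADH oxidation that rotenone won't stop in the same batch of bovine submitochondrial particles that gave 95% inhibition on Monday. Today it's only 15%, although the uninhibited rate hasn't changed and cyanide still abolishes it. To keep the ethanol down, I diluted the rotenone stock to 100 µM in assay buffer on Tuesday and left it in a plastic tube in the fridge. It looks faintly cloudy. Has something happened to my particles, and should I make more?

Your particles are almost certainly fine, so don't make more. Rotenone is barely soluble in water, and 100 µM is well beyond its limit. The cloudiness is most likely precipitate, and more will have stuck to the plastic, so you are adding far less than you think. The unchanged rate and full cyanide sensitivity show that electrons are still going through the respiratory chain.

Discard the aqueous dilution as toxic waste and go back to the ethanol stock. Adding 1 µL of 1 to 2 mM rotenone per mL of assay gives 1 to 2 µM with only 0.1% ethanol, which the particles will tolerate. Add it directly to the particle suspension, mix, and wait a minute or two before starting with NADH. Run an ethanol-only control alongside, and you should see about 95% inhibition again.

If inhibition is still poor, make a fresh stock from powder, since rotenone degrades in light and air, and check that nobody has added BSA to the buffer, because it binds rotenone. Piericidin A at about 1 µM is a good independent check.

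In future, make all dilutions in ethanol or DMSO and keep them in amber glass at -20 °C. Rinse reusable cuvettes with ethanol too, as rotenone carries over into uninhibited runs.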